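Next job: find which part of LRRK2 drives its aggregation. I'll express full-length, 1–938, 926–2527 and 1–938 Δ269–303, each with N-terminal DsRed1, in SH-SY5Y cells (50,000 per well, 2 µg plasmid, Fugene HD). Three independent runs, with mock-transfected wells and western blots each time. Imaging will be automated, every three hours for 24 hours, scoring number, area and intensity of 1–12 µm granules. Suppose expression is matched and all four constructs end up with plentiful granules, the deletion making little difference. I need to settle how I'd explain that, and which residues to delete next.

My first temptation is to infer several redundant aggregation regions, since both halves form granules and removing 269–303 changes little. But I should ask what all four constructs share. DsRed1 is an obligate tetramer with its own tendency to aggregate. Fusing it to LRRK2 fragments forces four copies together, so even weak contacts can build large clusters. That is easily strong enough to produce plentiful granules and conceal a real deletion effect. Mock wells contain no DsRed1, and matched western blots only show that each construct carries a similar burden. The tag also matures slowly, so rising red intensity over 24 hours partly reports maturation.

Next I consider the delivery. Two micrograms of plasmid for 50,000 cells is a heavy dose, and together with Fugene it could stress cells and drive enough expression to overwhelm protein disposal. That probably amplifies clustering across all constructs. The lipid complexes themselves are unlikely to give abundant bright red granules, and the mock wells help check that.

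Then there is the imaging. Illumination every three hours is unlikely to do much damage, but a 12 µm object could be an entire rounded cell. I would inspect the larger objects, although they would hardly explain numerous small intracellular granules.

My likeliest explanation is therefore tag-driven clustering, helped by overexpression. I couldn't conclude that both halves aggregate independently or that 269–303 is dispensable, and I wouldn't choose any new residues to delete yet. I would rebuild the same four constructs with monomeric mEGFP, lower the DNA dose, and include mEGFP-only and DsRed1-only controls, remembering that diffuse DsRed1 alone would not clear its fusions. I would confirm the pattern with untagged or small-epitope versions by immunostaining and detergent fractionation. If 1–938 then aggregates and Δ269–303 reduces it, I would subdivide that stretch. Otherwise, I would truncate whichever fragment still aggregates.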